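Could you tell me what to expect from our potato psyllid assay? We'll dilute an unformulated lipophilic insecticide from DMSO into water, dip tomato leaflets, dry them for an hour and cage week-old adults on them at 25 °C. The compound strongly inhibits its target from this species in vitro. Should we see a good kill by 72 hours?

That potency was established on an exposed target, and yours will be covered. An agent that is kept out looks just like one that doesn't work. Microscopists find that heavily ensheathed vessels in rat brain can go unstained, possibly because the sheath excludes the antibody.

Your compound faces insect wax, so I suspect you'll see a weak kill and underrate it.

In Asian citrus psyllids, a well-dissolved lipophilic insecticide can seem inactive by contact unless some nonionic surfactant is present. Your species needs checking, so before increasing doses or swapping solvents, add 0.01% Tween-80 to every dip in one series, including its control. Run your original series alongside, keeping DMSO at 0.1% throughout. If formulation is limiting, the Tween series should kill more, with its control mortality staying below 10%.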